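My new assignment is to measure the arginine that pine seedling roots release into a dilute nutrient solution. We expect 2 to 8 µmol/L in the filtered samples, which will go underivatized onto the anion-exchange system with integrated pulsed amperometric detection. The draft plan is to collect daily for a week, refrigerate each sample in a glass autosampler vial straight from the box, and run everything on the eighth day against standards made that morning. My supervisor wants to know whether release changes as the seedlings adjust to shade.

My first thought is that a basic amino acid might stick to glass and read low. On this instrument, though, I should look for added signal first. Arginine is hardly retained, and even pure water in unwashed glass can give a peak at almost the same time, probably from something the surface releases.

That peak grows with storage. I should allow for around half a µmol/L of apparent arginine at first and two or three after a cold week. My earliest samples would wait longest and gain most, so steady release could look like a decline under shade. Standards made that morning would not cancel the growth. Those sizes rest on thin evidence and the substance is unidentified, so I need numbers for our own vials.

1. I will put samples, standards, and blanks in polypropylene, watching for the slight, stable negative signal it can give. If I had to use glass, I would soak it in detergent for 12 hours, rinse it thoroughly with pure water, and dry it at 80 °C. That cleans up fresh blanks but is unproven for storage.
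2. I will inject water from each vial type, both freshly filled and after the full week in the refrigerator, and convert the peak to apparent arginine, b.
3. I will estimate the percent bias as 100 × b/C, where C is the true concentration in the vial. Staying under 5% requires C above 20b, so my 2 µmol/L samples need b below 0.1 µmol/L.
4. I will verify a range of about 1.5–30 µmol/L with a quadratic fit and rerun standards regularly, since electrode response falls within days.
5. I will run unused nutrient solution alone and spiked at three levels, aiming for 90–110% recovery.
6. I will check any background peak by an independent separation, because matching retention times and tight replicates cannot exclude co-elution. Reversed-phase with charged aerosol detection only quantifies down to about 10 µmol/L, so I would have to concentrate the material first.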